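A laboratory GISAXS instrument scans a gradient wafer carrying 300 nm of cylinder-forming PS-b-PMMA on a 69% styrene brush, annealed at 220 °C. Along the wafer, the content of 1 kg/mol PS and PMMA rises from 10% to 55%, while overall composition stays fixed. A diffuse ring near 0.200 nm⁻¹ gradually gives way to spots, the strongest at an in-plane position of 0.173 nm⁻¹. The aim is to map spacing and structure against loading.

A hasty calculation of 2π/q would report upright cylinders swelling in period from 31.4 to 36.3 nm, probably getting both orientation and spacing wrong.

Begin at the wall. Chain ends favor it, so short homopolymers should collect there. Lying cylinders cover the PS-rich brush with matrix and PS homopolymer, repaying the exclusion of minority PMMA. Lying lamellae would exclude far more PMMA, so lamellar blends should mostly stand. Heavy blending can thus reverse the neat copolymer's brush rules, although this enrichment has not been measured directly.

Next, derive the scattering. A hexagonal lattice has six first-order reflections of magnitude q*. For upright cylinders, they lie in the film plane. For lying cylinders with close-packed rows along the substrate, the off-axis reflections sit 30° from that plane, giving

q(in-plane) = q* cos 30° = (√3/2)q*.

The apparent period therefore grows by 2/√3, or about 15%, without swelling.

To apply this, track q* from the dilute end and divide the spot position by it. Here 0.173/0.200 ≈ 0.87, indicating horizontal cylinders. Verify their depth with cross-sectional microscopy.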